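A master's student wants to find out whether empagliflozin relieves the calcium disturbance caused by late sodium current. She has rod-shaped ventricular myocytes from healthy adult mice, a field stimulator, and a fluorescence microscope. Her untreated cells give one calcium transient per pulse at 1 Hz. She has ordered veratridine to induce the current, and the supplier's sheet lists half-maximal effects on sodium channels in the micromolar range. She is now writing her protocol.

**Question 1. What veratridine concentration should she try first, and why?**

She should try about 20 nmol/L and expect unpaced transients within minutes. The supplier's figure describes channel modification, but she probably needs only a few channels to stay open. Their sodium entry adds up over successive beats, and sodium/calcium exchange raises the calcium load until spontaneous release begins. Dosing by channel potency can be a hundredfold too high or worse, and the resulting overload cannot be reversed.

**Question 2. How does she arrive at her working concentration?**

She loads cells for 30 to 60 minutes in 1 µmol/L Fluo-4 AM, paces at 1 Hz about 10% above threshold, and acquires at least 20 frames per second with weak illumination. Using only stable cells free of extra events, she applies the starting dose, records continuously, and counts peaks that do not line up with logged pulses. Movement toward hypercontracture calls for less veratridine, while an unbroken rhythm calls for a small increase. The right dose keeps events coming without killing cells before the protocol ends. This check matters because the starting value rests on sparse evidence from male mice.

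**Question 3. How does she test for rescue, and what can she conclude?**

She records each cell at baseline, in veratridine, in veratridine plus 1 µmol/L empagliflozin, and in veratridine once more. Each treatment flows for longer than two minutes, and she scores its last 50 seconds. Fractional suppression in those cells equals 1 − (mean count with empagliflozin added)/(mean count in veratridine alone). She should plan for a reduction of roughly half. Events should return on drug removal, and 5 µmol/L tetrodotoxin should reduce them if sodium channels are involved. She also tests empagliflozin alone on normal transients. Success shows relief of the disturbance, but selective block remains unproven until she measures late current, peak current, and exchange separately.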